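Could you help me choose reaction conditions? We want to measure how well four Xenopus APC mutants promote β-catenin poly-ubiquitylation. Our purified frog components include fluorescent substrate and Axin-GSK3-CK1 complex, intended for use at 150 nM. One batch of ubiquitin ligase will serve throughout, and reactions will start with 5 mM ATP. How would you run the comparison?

People usually fret about variable ligase, but your single batch deals with that.

I'd think instead about measuring a booster on top of an already powerful engine. Once output approaches its maximum, quite different activities give similar results. Yeast that splice an essential marker poorly can grow alongside normal cells, because a little product is sufficient. Your Axin complex may likewise supply enough phosphorylation to make impaired mutants seem adequate.

That happens with human proteins at full kinase activity, and the fix is to restrain GSK3 partially: about 5 µM CHIR-99021 at your ATP concentration, stopped at 30 minutes, yields roughly sixfold APC stimulation. For frog proteins it needs checking. Titrate 0 to 20 µM with wild-type APC and without APC, keeping DMSO constant. Pick the dose with the best ratio, a measurable baseline and leftover substrate, and use it in every tube of the comparison.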